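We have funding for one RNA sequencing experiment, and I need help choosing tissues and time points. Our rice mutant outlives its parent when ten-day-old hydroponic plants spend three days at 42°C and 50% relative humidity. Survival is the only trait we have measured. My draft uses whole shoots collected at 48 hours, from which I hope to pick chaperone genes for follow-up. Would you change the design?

Your 48-hour gene list could mostly contrast dehydrated shoots with hydrated ones, sending you after the wrong genes. Your air has a vapor pressure deficit near 4.1 kPa, so transpiration can exceed uptake even in hydroponics.

Before sequencing, compare both genotypes' survival at 50% and near 100% humidity. Humid air should rescue plants despite reducing leaf cooling. Adjust the duration to avoid all-or-none outcomes, run three independent batches of about 50 plants per group, and score ten days later. Through at least 36 hours, measure leaf relative water content from weights: 100 × (fresh − dry)/(turgid − dry), soaking overnight for turgid weight.

If the mutant stays wetter and its lead narrows near saturation, examine stomatal density and conductance, and direct the sequencing toward leaf water control. If a lead remains, sequence shoots in humid air before heating and within the first half hour, when faster chaperone induction would show. Both outcomes can occur together.

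The underlying evidence is limited, so also check leaf and solution temperatures.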